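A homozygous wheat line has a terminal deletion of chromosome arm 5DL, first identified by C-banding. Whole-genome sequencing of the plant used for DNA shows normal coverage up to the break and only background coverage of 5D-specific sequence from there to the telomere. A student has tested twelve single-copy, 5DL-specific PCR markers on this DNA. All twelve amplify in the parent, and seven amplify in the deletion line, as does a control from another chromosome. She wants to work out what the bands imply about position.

Begin with what produces a band. A working assay amplifies whenever its target exists anywhere in the genome. For a single-copy 5DL marker, there are two ways for that to happen in a deletion line: the target lies on the retained part of the arm, or it originally lay beyond the break and survives elsewhere.

A band therefore implies a proximal position only when the second route is closed. A cytological measurement cannot close it alone, as the wheat line 1AL6 illustrates by retaining some distal markers. With only cytology to go on, one would check for nested losses across several deletions.

Here the sequencing settles the matter. Reads come from the whole genome, so a relocated piece of distal 5DL would still give coverage at its original reference position. Coverage stays at background all the way to the telomere, which leaves only the first route.

Thus presence means proximal and absence means distal. She should place the seven amplifying markers between the centromere and the break, and the other five beyond it.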